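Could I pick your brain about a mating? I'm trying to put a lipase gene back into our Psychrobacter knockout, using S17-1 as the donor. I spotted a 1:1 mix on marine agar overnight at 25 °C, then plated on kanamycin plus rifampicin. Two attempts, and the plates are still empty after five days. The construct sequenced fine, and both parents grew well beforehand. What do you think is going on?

My best bet is that the plasmid isn't establishing, since many E. coli replicons fail in Psychrobacter. Check that it carries oriT and an origin known to work in your strain. A pUC backbone is unreliable, and an R6K knockout vector won't replicate. Even broad-host-range pBBR1 can fail to replicate, though this varies between labs and strains, so test yours. Without a proven vector, use a shuttle with a native Psychrobacter replicon, such as pPS-BR, or add that replication region to your backbone. Try it empty before recloning.

Next is poor transfer, because marine agar at 25 °C doesn't favour the donor. Wash log-phase cells free of antibiotic and mate on LB for 24 to 48 hours, at 28 to 30 °C if your strain tolerates it. Try donor to recipient ratios of 1:1 and 1:5, recover for three hours in broth, and plate everything.

Selection could also be killing your transconjugants. Confirm that the knockout itself is rifampicin resistant, and use about twice its kanamycin MIC, measured on your selection medium.

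To separate these, mate the construct, empty vector and empty shuttle in parallel, including a rifampicin-resistant E. coli recipient. Also plate each mix on rifampicin alone, where no growth points to recipient death or sensitivity. If only the shuttle gives Psychrobacter colonies, your replicon is the likely problem. Transfer only into E. coli suggests replication, marker expression or restriction problems. If your empty vector works but the construct doesn't, suspect lipase toxicity and use a weaker promoter.

If nothing replicates, put the gene into the chromosome by the route that made your knockout.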